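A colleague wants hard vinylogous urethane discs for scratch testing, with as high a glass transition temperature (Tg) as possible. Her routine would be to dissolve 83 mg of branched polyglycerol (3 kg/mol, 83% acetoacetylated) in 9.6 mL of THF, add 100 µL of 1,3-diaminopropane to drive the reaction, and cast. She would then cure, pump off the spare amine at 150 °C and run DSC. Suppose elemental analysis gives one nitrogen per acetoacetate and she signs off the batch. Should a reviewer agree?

No, because that dose costs her the high Tg she wants. It supplies about five amine groups per acetoacetate. In this polyglycerol, Tg peaks near stoichiometry and falls at feeds of 2.4 or more, and pumping off the spare 1,3-diaminopropane does not restore it. Extra infrared bands appear at 1739 and 1238 cm⁻¹ as well.

Her nitrogen result would offer no reassurance. Retained nitrogen stays near one per acetoacetate while Tg drops, so it cannot show that a disc is fully crosslinked.

The usual choice is 2,2′-(ethylenedioxy)bis(ethylamine) or Jeffamine D230 at 1.2 amine groups per acetoacetate, since both give a plateau with excess. Their Tg is roughly 50 to 70 °C below the best that her diamine offers, however, so she has good reason to keep it and use less.

She should add 24 µL of 1,3-diaminopropane in 288 µL of THF to the same polymer solution, giving a feed of 1.2. After overnight evaporation, she should cure under vacuum for 1 hour at 85 °C, strip under vacuum at 150 °C for 15–60 minutes, and use those discs for the scratch tests.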